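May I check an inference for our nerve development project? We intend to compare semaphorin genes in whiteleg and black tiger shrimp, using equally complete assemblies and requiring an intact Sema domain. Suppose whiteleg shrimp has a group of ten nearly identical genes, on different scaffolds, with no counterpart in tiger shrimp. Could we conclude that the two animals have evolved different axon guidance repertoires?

A uniform group that is plentiful in one genome and missing from its relative may have arrived inside something else. Elements that colonize lineages unevenly make every gene they contain seem gained in one or lost in the other. Semaphorin genes are among those carried by the whiteleg shrimp's integrated nimavirus, so I would suspect that you were overcounting on that side and mistaking infection history for neural evolution.

Ten apparent paralogs can be one gene in ten viral copies, however well preserved the domain. Find the repeated unit by aligning their flanks and comparing them with the nimavirus. Map its consensus to both assemblies, and divide nonoverlapping matched length by consensus length. About ten copies in whiteleg shrimp would be suggestive, but confirm each gene's location, and exclude those inside the virus before inferring gains or losses.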